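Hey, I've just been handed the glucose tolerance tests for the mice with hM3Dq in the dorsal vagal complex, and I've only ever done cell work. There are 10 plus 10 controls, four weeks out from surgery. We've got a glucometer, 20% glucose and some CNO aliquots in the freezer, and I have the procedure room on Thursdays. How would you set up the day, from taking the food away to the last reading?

I'd run a crossover on two Thursdays, with half of each group getting CNO and half vehicle, then swapping. Controls get CNO too, since it can have effects of its own. Check that your animal protocol covers everything, and practise intraperitoneal (IP) injections and tail sampling with someone experienced first.

Settle the dose beforehand. In some neurons here, the usual 1 mg/kg can cause torpor-like cooling, which could itself alter glucose handling. Check temperature before dosing and one and two hours after, and if it falls relative to vehicle, step down towards 0.03 mg/kg until it holds.

- At 08:00, move the mice to clean cages with water but no food. Weigh them, mark tails and leave them in the procedure room.
- At 13:30, nick the tail tip, wipe away the first drop and read glucose. Give vehicle or your chosen CNO dose IP (1 mg/kg is 0.1 mg/mL at 10 µL/g). Check your aliquots' concentration and match any DMSO in the vehicle.
- At 14:00, take the zero reading and inject glucose at 2 g/kg IP, which is 250 µL of your 20% for a 25 g mouse.
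- Read at 15, 30, 60, 90 and 120 minutes from the same nick, then return food and check that bleeding has stopped.

Use 1 g/kg for obese mice, which can exceed the meter's range, or gavage if gut hormones and gastric emptying are the question.

Twenty is a lot, so bring a helper and run two mixed batches of ten, offsetting both fast and test by three hours, with mice 90 seconds apart. Prefill the syringes, print a timing sheet and have 180 strips per day.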